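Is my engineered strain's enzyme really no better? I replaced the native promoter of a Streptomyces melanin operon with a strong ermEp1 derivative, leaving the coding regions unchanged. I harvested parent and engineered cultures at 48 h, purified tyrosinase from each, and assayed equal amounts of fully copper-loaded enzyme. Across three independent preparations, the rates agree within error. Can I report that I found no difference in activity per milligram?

Most people would first compare the rates per milligram, and that is right here. Harvest time becomes a trap when you compare output per culture, because ermEp1 derivatives can delay production by roughly half a day and prolong it by days. Such comparisons need a time course for each strain. You assayed equal amounts of purified, copper-loaded enzyme, so the amount each culture had made by 48 h drops out. Report both means and a confidence interval for their difference. Similar activity is expected from an unchanged protein.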